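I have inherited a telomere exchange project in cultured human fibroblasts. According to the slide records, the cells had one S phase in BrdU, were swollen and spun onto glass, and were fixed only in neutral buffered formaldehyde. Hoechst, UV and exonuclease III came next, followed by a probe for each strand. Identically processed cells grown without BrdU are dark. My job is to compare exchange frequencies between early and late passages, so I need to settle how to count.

Could fixation have exposed targets on the wrong sister? That can happen with squashes fixed in 45% acetic acid, where DNA damage allows hybridization without BrdU. These cells met only neutral formaldehyde, so there is no acid to reduce, and the dark unlabeled slides agree. I can score the preparations as they are. I will code the slides, treat complementary probes on opposite sisters as unexchanged, and count ends with both probes split across the sisters as exchanges. Then I will compare exchanges per scorable end between passages.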